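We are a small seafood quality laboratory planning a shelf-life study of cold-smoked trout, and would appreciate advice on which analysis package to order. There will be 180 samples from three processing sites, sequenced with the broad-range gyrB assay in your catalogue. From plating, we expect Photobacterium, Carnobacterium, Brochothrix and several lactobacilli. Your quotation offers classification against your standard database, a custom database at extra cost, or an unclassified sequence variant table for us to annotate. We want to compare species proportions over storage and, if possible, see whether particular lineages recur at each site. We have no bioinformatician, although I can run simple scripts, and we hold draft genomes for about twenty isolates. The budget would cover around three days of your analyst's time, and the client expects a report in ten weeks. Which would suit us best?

The custom database would suit you best, provided the quotation confirms that it fits within the three analyst days. Species calls from gyrB depend heavily on reference coverage, and your isolates represent the organisms you most need to recognise. Annotating an unclassified table yourself would be a risky use of ten weeks without a bioinformatician.

I would ask for the standard database to be extended with your twenty genomes and public references for your expected groups, particularly Photobacterium phosphoreum and its close relatives. Roughly one day could go on this, one on classification and quality checks, and one on figures and handover. The deliverables should include species proportions, the variant table with sequences and taxonomy, the database itself and a script for replotting.

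Ask for the database to include parE, a related gene that these primers can also amplify, and for each species' gyrB and parE reads to be added together when calculating proportions. Depending on the primers, parE can supply most Carnobacterium and Brochothrix reads, so discarding it could understate them severalfold against Photobacterium.

The variant table is what lets you look for recurring lineages. Keep the two genes separate here, as one strain can yield a variant of each. A variant found repeatedly at one site across independent batches is a good lead, but different strains can share the same gyrB fragment, so claiming a resident strain would require whole-genome comparison of isolates. Your genomes will show in advance how much resolution to expect.

The standard package is the better buy if a quick check shows that it already identifies your isolates correctly, counts both genes and includes the variant table. In that case, spend the analyst's time on the storage and site comparisons.

Please send the genomes now, with a sample sheet giving site, batch and storage day, so that the database is ready before the reads. Aim to have data by week six, allowing for the storage trial itself. Include extraction blanks and a mock community, and spread sites and time points across plates. Check a few samples by 16S, since the proportions are semiquantitative and Brochothrix can read low even with both genes counted. Keep plating alongside the sequencing too, because a species can fall in proportion while still growing, and early samples may yield little bacterial DNA.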